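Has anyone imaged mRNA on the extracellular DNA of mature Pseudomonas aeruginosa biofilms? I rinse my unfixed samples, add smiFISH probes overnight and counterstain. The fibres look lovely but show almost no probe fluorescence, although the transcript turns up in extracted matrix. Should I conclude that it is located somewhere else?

Best answer: You cannot tell yet. The fibres conceal the RNA they hold, probably through RNA:DNA pairing, so you have to nibble away some DNA before probes can bind.

Take four matching biofilms and add RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL. The buffer is 100 mM Tris at pH 7.5 with 25 mM MgCl2 plus CaCl2. After 30 minutes at 37°C, rinse once with nuclease-free water and resume your normal equilibration and hybridisation.

Work upwards through the series and stop at the first dose where signal is obvious and the fibres still run continuously. This will often be 0.05–0.1 mg/mL. Going much higher risks losing both the fibres and their RNA. Your no-enzyme sample shows how the network originally looked.

Put your scrambled, FLAP-only and knockout controls through that digestion too, or they will pass simply because nothing is accessible. Any samples you compare also need identical treatment.

Support for this covers only a few transcripts and little strain diversity, so confirm the window with your own material and enzyme batch.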